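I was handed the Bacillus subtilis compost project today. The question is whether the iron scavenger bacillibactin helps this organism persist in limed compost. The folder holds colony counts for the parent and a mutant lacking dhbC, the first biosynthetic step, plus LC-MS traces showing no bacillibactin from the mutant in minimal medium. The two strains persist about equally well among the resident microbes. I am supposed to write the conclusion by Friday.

Those traces come from cells growing alone, while the counts come from cells surrounded by neighbors that may release the intermediate dihydroxybenzoate. My mutant keeps the enzymes that turn this into bacillibactin, so it could be a producer in compost.

I need an in-frame deletion of the downstream gene dhbF in the same parent, compared with both strains in compost. I'll also grow all three with and without dihydroxybenzoate, measuring bacillibactin and iron-limited growth. If only dhbF loss hurts persistence, and feeding rescues dhbC but not dhbF, borrowed precursor is likely. For Friday, dhbC is dispensable and bacillibactin's role is unresolved.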